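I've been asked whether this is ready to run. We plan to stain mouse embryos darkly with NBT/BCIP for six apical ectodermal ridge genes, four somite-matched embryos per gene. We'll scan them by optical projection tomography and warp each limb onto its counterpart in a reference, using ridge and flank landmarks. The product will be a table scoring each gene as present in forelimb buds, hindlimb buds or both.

Variation in stage between embryos is the obvious worry, but somite matching covers that.

I pause longer over signal lying in a thin layer against another tissue. A method that can't find their boundary credits one with the other's contents. Here, dark stain will block the autofluorescence that shows the ridge, and ridge signal will map into the underlying mesenchyme, probably through poor landmarks and limited resolution. Any overlap with a mesenchymal gene would be suspect.

Could that change an entry in our table? It would have to be a table that distinguished layers, and ours pools everything in a bud. Forelimb ridge signal that lands in forelimb mesenchyme still scores as forelimb.

I'll approve it as written: keep the NBT/BCIP, map four embryos per gene, and score presence bud by bud.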